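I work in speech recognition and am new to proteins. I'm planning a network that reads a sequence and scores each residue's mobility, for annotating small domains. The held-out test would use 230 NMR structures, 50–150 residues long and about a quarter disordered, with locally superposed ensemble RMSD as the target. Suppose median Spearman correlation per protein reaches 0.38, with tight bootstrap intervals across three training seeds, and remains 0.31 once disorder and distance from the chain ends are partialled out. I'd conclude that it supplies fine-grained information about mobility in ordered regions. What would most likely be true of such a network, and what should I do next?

How big is the surviving signal? Squaring 0.31 gives roughly a tenth of the remaining rank variance. Could it be luck? With 230 proteins, I doubt it, provided their relatives were kept out of training. But agreement across seeds doesn't tell me what was learned.

Could floppy tails or poor global alignment explain it? Your adjustment and local superposition make those smaller worries. So what still varies among the roughly 75 ordered residues of a typical domain? They form a handful of helices and strands joined by loops. Perhaps a third are in loops, which usually have higher RMSD.

How much would that contrast alone earn? Suppose loops sit one standard deviation higher. A perfect loop label would then correlate with the target at about 0.47. An imperfect one, correlating at 0.7 with the true label, would earn about 0.33. My inputs are guesses, but that matches your whole result without ranking anything within a loop or helix. Loops are also easy to learn, since glycine, proline and polar stretches give them away.

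Is the target really motion? Only partly. An NMR ensemble is a set of models fitted to restraints, and it spreads where restraints are sparse. A buried leucine may have dozens, while an exposed glycine has a few even when rigid. So residue identity can predict spread without predicting movement.

I think the network would most likely be recognising loops and poorly restrained residue types. Finer information is possible, but I am confident these numbers would not establish it.

Next, fit a simple baseline from amino acid type, predicted secondary structure, predicted burial, disorder and end distance. Test whether your network adds to it on ordered residues, using backbone order parameters from nitrogen relaxation as the target. Claim fine-grained mobility only if that gain holds.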